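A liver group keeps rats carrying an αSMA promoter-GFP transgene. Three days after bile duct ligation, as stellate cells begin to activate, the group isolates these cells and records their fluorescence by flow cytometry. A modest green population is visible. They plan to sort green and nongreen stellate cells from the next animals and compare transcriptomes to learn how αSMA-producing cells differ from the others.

The harvest falls while αSMA is still switching on, when cells may contain the protein without detectable GFP. Nongreen therefore need not mean negative.

Let p be the fraction of stellate cells containing αSMA, and s the fraction of those showing GFP. Double-positive cells make up ps of the total, and missed cells make up p(1 − s). If a fraction v of green cells contain αSMA, all green cells total ps/v. Dividing missed cells by all nongreen cells gives the comparator's contamination:

c = p(1 − s)/(1 − ps/v).

Even perfect v cannot rescue low s. For illustration, p = 0.6, s = 0.25 and v = 1 make about half the comparator positive.

Evidence for such delay is limited and comes from mouse hearts, so measure these quantities by co-staining day 3 stellate cells. Include ligated nontransgenic, uninjured and fluorescence-minus-one controls.

Keep the GFP sort if s and v exceed about 0.9 and c is under 0.1. Otherwise, validate a later day or sort fixed cells by αSMA antibody, piloting RNA preservation and excluding green cells from the negatives. Check both fractions for αSMA and Acta2 before sequencing.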